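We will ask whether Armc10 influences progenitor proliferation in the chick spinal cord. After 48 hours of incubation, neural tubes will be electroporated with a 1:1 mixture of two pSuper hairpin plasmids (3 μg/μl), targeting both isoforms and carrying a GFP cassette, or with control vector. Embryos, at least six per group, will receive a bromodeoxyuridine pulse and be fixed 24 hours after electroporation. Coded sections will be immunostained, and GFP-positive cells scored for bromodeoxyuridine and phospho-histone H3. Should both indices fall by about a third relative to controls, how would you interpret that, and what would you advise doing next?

Bromodeoxyuridine reports S phase and phospho-histone H3 reports mitosis, so a matching fall in both points to fewer cycling cells, or a longer G1, among the electroporated population. A simple mitotic arrest would instead raise the phospho-histone H3 index.

One concern is that 24 hours may be too short for good depletion, leaving some GFP-positive cells unsilenced. However, such cells would pull the indices towards control values. That could explain a negative result, but it cannot create a one-third reduction. Hairpins can act within a day in the neural tube, and with GFP on the same plasmids, marked cells have received a silencing construct. Partial depletion would most likely make the result an underestimate.

A second concern is that hairpin expression could slow or kill cells independently of Armc10, which a vector control would not reproduce. This would have to account for most of the reduction to overturn the reading. It is possible, and pooling the hairpins conceals whether they agree, but nothing described points to toxicity, and the vector control already covers electroporation, DNA load and GFP. It is a reason to confirm specificity before making a firm claim.

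The likeliest interpretation is therefore that Armc10 is needed for normal progenitor proliferation in the chick spinal cord. The next step is to confirm depletion in sorted GFP-positive cells, test each hairpin separately against a scrambled hairpin, and rescue with hairpin-resistant Armc10 at a modest dose, including that construct alone because overexpression may have its own effect. Cleaved caspase-3 staining would assess death. Sox2 with HuC/D or Tuj1 would then distinguish the mechanisms: more GFP-positive neurons would indicate premature cell-cycle exit, whereas lower indices within Sox2-positive cells would indicate slower or stalled cycling.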